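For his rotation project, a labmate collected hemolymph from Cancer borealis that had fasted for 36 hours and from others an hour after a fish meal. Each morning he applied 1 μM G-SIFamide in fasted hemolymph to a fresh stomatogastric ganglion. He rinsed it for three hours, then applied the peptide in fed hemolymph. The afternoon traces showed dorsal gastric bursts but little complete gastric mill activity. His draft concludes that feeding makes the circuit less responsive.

The schedule alone could produce those traces. A single dose of G-SIFamide in hemolymph desensitizes gastric mill activation, and three hours of rinsing will not undo it. Dorsal gastric bursting and pyloric speeding can both continue, making the preparation seem recovered. He should withdraw the conclusion and assign new ganglia by lot to fed or fasted hemolymph, with one peptide challenge in it apiece. He can then compare the groups' fractions of rhythmic segments, recognizing the rhythm by inferior cardiac bursts of one second or longer that accompany pauses in pyloric cycling.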